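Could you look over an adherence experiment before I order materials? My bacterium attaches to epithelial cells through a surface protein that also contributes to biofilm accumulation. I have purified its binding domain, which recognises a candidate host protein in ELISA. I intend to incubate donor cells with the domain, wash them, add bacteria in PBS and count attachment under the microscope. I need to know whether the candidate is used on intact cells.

Make your main blocker a different adhesin domain that binds the same candidate. The biofilm role suggests yours may self-associate. It could cover the ligand yet anchor bacteria through their own copies of the protein, leaving totals unchanged. Using PBS without added zinc is no guarantee against this.

Split cells from at least three donors among buffer, the alternative blocker, your domain and a nonbinding relative. Apply each protein at 6 µM for 40 minutes at room temperature, wash, and add bacteria for one hour at 37 °C. Use a strain without redundant adhesins, plus an adhesin-negative control.

Score at least ten cells per condition blind. For each donor, record 100 × treated mean / buffer mean and the fraction of bacteria in clumps.

If the alternative inhibits and the nonbinding relative does not, shared ligands are supported, although a blocker with several targets cannot identify which. Steady totals with new clumps after your own domain leave the candidate open. Bridging is still a hypothesis, so test whether your immobilised domain captures only adhesin-positive bacteria.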